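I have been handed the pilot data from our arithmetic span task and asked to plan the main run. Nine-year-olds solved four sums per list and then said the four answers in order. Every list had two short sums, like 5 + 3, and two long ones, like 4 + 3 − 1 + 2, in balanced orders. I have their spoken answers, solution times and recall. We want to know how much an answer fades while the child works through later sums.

Which answers wait longest? In position one, an answer followed by two long sums must come from a short sum, while one followed by a single long sum must come from a long sum. That matters because children recall multi-step answers worse, although retention only begins once the sum is solved. My easiest answers have the longest waits, which could hide forgetting. I cannot untangle that contrast in the pilot.

For the main run, I will choose each sum's length independently, allowing zero to four long sums per list, and counterbalance orders across sessions. I will score recall against whatever the child answered, and compare delays only where position and own length match.

Then I will fit logit(probability correct) = child intercept + categorical position + session + b × own sum long + d × later long sums. That gives me the own-sum cost, b, separately from forgetting, d. If dropping b pulls d toward zero or above, I will suspect masking. I should check positions and sessions before pooling, and remember that d includes interference as well as time.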